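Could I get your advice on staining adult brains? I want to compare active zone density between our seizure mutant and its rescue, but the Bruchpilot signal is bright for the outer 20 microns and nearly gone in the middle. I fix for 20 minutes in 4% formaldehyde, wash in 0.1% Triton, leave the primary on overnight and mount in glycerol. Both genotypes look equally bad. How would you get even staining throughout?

This looks like poor antibody penetration, so I'd use more detergent and much longer incubations. Keep your fixation, remove the tracheae and air sacs, and wash three times for 20 minutes in PBS with 0.5% Triton. Block for an hour in 5% normal goat serum, keeping that Triton concentration throughout. Assuming you use nc82 supernatant, try 1:30 for three days at 4°C on a nutator, then secondary at 1:250 to 1:500 for two to three days, washing thoroughly after each.

The other likely contributor is optical loss with depth. To distinguish them, mount a brain between two coverslips and image it from both sides. A bright shell around a dim core, even within one optical section, suggests penetration. If the same structure brightens when nearer the objective, the problem is optical. In that case, equilibrate overnight in mountant and use a glycerol objective or, for better clearing, postfix, dehydrate through ethanol, clear in xylene and mount in DPX for oil immersion. DPX processing shrinks tissue, so don't compare densities across methods. If the center stays dim, fall back on vibratome sections.

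Pilot this on a few brains, then process both genotypes together, mount with spacers, and count puncta blind in the same region at matched depth and settings. Avoid saturating the signal, since merged puncta will lower your counts.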